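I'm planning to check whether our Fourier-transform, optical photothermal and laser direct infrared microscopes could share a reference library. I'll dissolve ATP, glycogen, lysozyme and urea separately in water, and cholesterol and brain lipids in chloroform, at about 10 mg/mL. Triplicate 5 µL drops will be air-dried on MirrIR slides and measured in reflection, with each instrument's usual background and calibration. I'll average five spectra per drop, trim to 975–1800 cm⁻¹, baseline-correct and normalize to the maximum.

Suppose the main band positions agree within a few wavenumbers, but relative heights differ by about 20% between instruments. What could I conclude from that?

On MirrIR, light passes through the film, reflects from the coating and comes back out. The incoming and reflected waves interfere, forming a standing wave with a node near the coating. How strongly a band absorbs therefore depends on film thickness relative to wavelength, and on the angles of illumination.

Are your films in the range where that matters? Each drop holds 50 µg, which over a few millimetres gives a thickness of very roughly a few micrometres, with a thicker rim. Your wavelengths are about 5.5–10 µm in air and shorter in the film, so they are squarely in that range. Relative heights can shift by tens of percent, and the strongest bands may saturate. Baseline correction and a single scaling factor cannot undo a distortion that varies from band to band.

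Nor does sharing the slide cancel it. The instruments use different angles and sample different patches, and the photothermal signal responds to local heating instead of the returning infrared intensity. Crystals of urea or cholesterol add orientation effects with polarized lasers.

You could conclude that band positions transfer well enough to make a shared identification library promising. You could not assign the 20% to the instruments themselves, or derive general correction factors from it. I would measure matched locations on thin, even films at several thicknesses, with Fourier-transform transmission on calcium fluoride as a reference, and then test whether each instrument's spectra retrieve the right library entries.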